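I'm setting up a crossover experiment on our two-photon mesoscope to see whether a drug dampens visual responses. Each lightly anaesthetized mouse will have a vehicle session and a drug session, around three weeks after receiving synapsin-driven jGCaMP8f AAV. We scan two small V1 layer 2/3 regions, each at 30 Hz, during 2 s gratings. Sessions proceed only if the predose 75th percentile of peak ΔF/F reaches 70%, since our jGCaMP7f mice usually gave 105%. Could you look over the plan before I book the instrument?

Change the entry criterion, because it will probably reject nearly every healthy mouse. Your expected predose score is about 105% × 0.4 = 42%.

For gratings sampled at 30 Hz, jGCaMP8f peaks are roughly 0.4 times those of jGCaMP7f. The factors for jGCaMP8m and jGCaMP8s are about 0.85 and 1.9. All three are more sensitive to single spikes, but that does not predict their response to sustained firing. Your mesoscope visits each cell every 33 ms, missing brief peaks just as a conventional microscope would. Rapid decay and a more linear response probably reduce accumulation too.

1. Put old and new recordings through one analysis. Subtract 0.7 times the neuropil trace, average the 0.7 s before each grating for F0, and compute (F − F0)/F0. Take each cell's preferred-grating peak from five trials, with consistent inclusion rules.
2. Use the recalculated jGCaMP7f benchmark times 0.4 as a provisional centre. The evidence for this factor is limited, so check it in your first untreated animals.
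3. Define responders by a stimulus-evoked increase in a one-way ANOVA at P < 0.01, and remove any inherited ΔF/F floor. If you fit decay times, also require a trial-averaged peak four standard deviations above baseline.
4. Set entry limits for amplitude and responsive fraction from the per-animal scores of healthy jGCaMP8f mice on this instrument.
5. Estimate peak loss by scanning one narrow region at about 120 Hz and comparing amplitudes before and after keeping every fourth frame. Treat blank periods identically, since noise also raises maxima. Faster scanning may not recover the whole difference.
6. Compare drug and vehicle within each mouse at a fixed frame rate. If adding regions lowers the rate per region, or you move to awake animals, measure the benchmark again.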